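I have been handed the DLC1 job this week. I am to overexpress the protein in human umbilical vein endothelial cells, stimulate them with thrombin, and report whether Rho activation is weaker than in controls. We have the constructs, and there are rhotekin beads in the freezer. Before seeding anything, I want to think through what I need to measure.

The beads alone would mislead me. In these cells, extra DLC1 blocks thrombin's activation of Rho at the basal membrane, while whole-culture lysate still shows efficient RhoA activation. I need to watch expressing cells respond. That means low levels of the active-Rho sensor dT-2xrGBD and total internal reflection fluorescence imaging every 10 seconds, for 3 minutes before thrombin and 12 afterwards. I'll normalize each cell to its baseline and compare control, wild-type and GAP-dead R677E cells at 2 minutes, expecting controls to rise by about half. I'm booking the microscope first.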